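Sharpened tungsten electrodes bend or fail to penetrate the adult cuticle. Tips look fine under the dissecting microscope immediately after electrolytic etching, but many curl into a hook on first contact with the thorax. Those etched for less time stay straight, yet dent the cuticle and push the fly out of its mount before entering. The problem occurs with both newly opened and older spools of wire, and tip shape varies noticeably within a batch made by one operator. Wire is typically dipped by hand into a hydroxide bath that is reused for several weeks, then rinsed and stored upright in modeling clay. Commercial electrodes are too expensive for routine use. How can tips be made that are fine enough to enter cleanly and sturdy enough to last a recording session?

Aim for a short, steep cone. Long tapers hook, while simply etching less leaves a blunt point.

- Use 125 to 250 µm wire, lowered vertically by a micromanipulator with only about 1 mm immersed.
- Make fresh 1 to 2 M NaOH or KOH (wear goggles), since old baths absorb CO2 and etch inconsistently. Start near 5 V AC and finish with brief dips at about 2 V.
- Inspect at 200 to 400 times magnification. Remove fine whiskers with another brief dip, which can also rescue slight hooks.
- Brace the thorax in wax and enter perpendicular to the cuticle with a quick tap.

Compare three etching times on spare flies and keep the best. If entry remains difficult, prick a pilot hole with a minutien pin.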